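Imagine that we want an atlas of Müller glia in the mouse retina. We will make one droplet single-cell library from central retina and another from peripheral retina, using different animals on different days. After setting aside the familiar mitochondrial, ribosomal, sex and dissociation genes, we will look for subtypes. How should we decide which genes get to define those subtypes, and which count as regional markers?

I want you to remember two more genes, Cmss1 and Cdk8. In mouse cortical glia, they can be elevated across the cell types of one library, slip past those familiar lists and bend the subclustering. Retina is another tissue, so look for that pattern there. Meanwhile, take the inexpensive precaution of deleting both from the variable features before PCA, while keeping them in the count matrix. Notice that region, animals and day all change together in our design. We therefore call neither gene a regional marker without replicate libraries.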